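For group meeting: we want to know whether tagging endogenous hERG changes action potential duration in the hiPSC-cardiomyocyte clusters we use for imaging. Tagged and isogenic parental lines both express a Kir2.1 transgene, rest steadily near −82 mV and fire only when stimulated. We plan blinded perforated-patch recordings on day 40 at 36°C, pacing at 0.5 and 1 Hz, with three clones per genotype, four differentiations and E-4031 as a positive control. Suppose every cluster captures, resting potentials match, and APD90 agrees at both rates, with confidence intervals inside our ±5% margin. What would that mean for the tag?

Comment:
We should start with Kir2.1, because it supplies outward current late in repolarisation and could make APD90 less dependent on hERG. A tag that held some channels in the endoplasmic reticulum, or altered their gating, might then leave the action potential unchanged. That would matter if we were claiming that tagged hERG behaves normally. But we are asking about duration in our imaging clusters, and those clusters contain Kir2.1. Any buffering it provides belongs to the preparation we care about. E-4031 will show how strongly duration depends on hERG there, though a response to full block would not exclude a modest loss of current.

Could the recording itself force agreement? Perforated patch retains the cytoplasmic proteins and most signalling components that whole-cell dialysis would remove, and 36°C keeps channel gating and trafficking near physiological conditions. Coupling within a cluster averages over neighbouring cells, but they share a genotype, so a consistent tag effect would survive that averaging. With full capture and matching resting potentials, we would also have no reason to suspect that we had selected the healthiest clusters or compared different starting voltages.

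We might next wonder whether rate hides something. Slow pacing generally makes a shortage of hERG current easier to see, so agreement at both 0.5 and 1 Hz is informative. Faster rates could expose altered deactivation, but these cells fire only when we stimulate them, and our conclusion concerns the rates tested. As for chance, intervals inside a preset margin are positive evidence of equivalence. Blinding, three clones per genotype and four differentiations make an observer effect or one lucky batch an unconvincing explanation.

We would conclude, with good confidence, that the tag does not change APD90 by more than 5% in these day-40 Kir2.1 clusters at 36°C and either pacing rate. We would report it in those words, without extending it to normal hERG current or trafficking, and carry on imaging with no further experiment.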